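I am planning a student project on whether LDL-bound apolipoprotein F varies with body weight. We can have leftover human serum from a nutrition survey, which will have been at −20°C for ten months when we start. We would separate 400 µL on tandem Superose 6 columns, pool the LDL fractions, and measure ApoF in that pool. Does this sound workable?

Ten months of frozen storage is what catches my eye. Human plasma at −80°C loses about a fifth of its LDL-peak ApoF by six months, and more thereafter, while a 96 kDa peak emerges that likely derives from LDL. Serum at −20°C lies outside that experience, so take this as grounds for checking, and do not borrow the rate.

Run one of the oldest sera alongside fresh serum prepared the same way. Avoid hypertriglyceridemic donors, whose LDL may lack detectable ApoF. Freezing and thawing a fresh tube is no substitute, since the plasma profile withstands several quick cycles.

Collect 1 mL fractions, locate LDL by cholesterol and 96 kDa by size markers, and assay ApoF from before LDL through the far side of albumin. If only the old serum has the smaller peak, add concentration times volume across both peaks, divide by 0.4 mL, and report an estimate. If that peak is absent and LDL ApoF is clearly measurable, your LDL pool should suffice.

Make this comparison the student's first experiment, before any fractions are pooled.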